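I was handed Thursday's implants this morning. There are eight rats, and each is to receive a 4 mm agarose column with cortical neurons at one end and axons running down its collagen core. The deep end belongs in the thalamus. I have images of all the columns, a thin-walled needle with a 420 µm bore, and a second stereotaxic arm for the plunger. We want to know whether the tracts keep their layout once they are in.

The second arm takes care of release, but what protects the descent? Brain could enter that bore and compact the axons first. Flush loading would merely make the column take the force.

I'll heat-seal snug polyurethane tubing, trim the seal to 0.5 mm, give it three lengthwise slits and rehearse in gel. I'll sheath the loaded needle, descend, clamp, tug the sheath open, and only then retract over the held plunger.

Support for this is thin, so I'll compare cleared thick slabs from a few immediately euthanised rats with my images.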